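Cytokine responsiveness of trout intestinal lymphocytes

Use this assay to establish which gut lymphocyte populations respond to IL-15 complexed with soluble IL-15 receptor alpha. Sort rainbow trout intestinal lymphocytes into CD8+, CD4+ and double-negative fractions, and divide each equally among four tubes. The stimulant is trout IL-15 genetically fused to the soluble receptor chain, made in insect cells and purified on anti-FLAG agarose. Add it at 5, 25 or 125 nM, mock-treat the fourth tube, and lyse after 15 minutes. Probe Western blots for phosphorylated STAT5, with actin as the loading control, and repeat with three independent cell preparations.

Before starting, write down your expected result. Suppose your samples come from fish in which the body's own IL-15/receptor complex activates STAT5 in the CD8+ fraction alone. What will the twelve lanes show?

My blot reports STAT5 tyrosine phosphorylation in each sorted fraction. Fifteen minutes suits direct receptor signalling and leaves little time for secondary cytokines to be made. Insect cell contaminants are unlikely to mimic this, since microbial sensing mainly feeds other pathways.

Could the fusion activate cells that the natural complex doesn't? Tethering keeps IL-15 on its alpha chain, which can raise potency, and 125 nM is generous. But it still needs the same signalling receptor chains, so cells lacking them should stay silent. Broader activation would require a weakly responsive population that I have no particular reason to assume.

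I also wonder about stray CD8+ cells in the other fractions. A few percent contamination would give roughly a few percent of the CD8+ signal, at most a faint band. If a fraction doesn't respond, its treated lanes should simply match its own mock.

So I expect clear phospho-STAT5 in the three treated CD8+ lanes, rising with dose or already near a plateau at 5 nM. The CD8+ mock and all eight CD4+ and double-negative lanes should show little or only basal signal. Actin should appear in all twelve, even within each fraction.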